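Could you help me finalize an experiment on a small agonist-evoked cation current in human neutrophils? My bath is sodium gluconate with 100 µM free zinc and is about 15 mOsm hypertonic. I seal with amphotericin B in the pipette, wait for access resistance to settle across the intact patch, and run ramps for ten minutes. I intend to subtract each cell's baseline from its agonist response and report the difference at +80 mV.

Dismissing this response as anion contamination would be a mistake, and adding NPPB by reflex could distort it. That concern applies after patch rupture, when dialysis activates an anion current that persists in gluconate and mildly hypertonic baths. Your access comes through amphotericin, so that current stays essentially absent.

Go ahead with your subtraction. Average the stable baseline ramps, subtract them from the agonist ramps, and compare the difference at +80 mV with vehicle controls. As usual, correct junction potentials and discard cells whose access resistance suddenly drops, indicating rupture.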